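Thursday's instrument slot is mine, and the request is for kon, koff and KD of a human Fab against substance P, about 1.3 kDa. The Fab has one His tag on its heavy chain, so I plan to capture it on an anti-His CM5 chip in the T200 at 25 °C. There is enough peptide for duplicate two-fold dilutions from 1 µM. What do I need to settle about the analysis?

My main decision is which parts of the curves to fit. In this setup, some Fab-peptide pairs lose signal partway through the injection at high concentrations, and small peptides like mine show it most. Double referencing won't rescue me, because the effect depends on antigen and my blanks contain none. A global 1:1 fit would be forcing a curve that can only rise or level off through data that fall.

So I'll open the 1 µM traces first and work down the series, marking a cutoff ahead of any downturn. The retained, double-referenced points get y = Beq × (1 − exp(−kobs × t)), with Beq as the plateau. Plotting kobs against peptide concentration gives me kon as the slope.

Dissociation gets its own exponential for koff. I'll hold its endpoint at zero, freeing it only where the artifact has displaced the final baseline. Should the kinetics be too fast to fit, the pre-downturn plateaus will still give KD through a one-site fit against concentration.

For Thursday, I'm preparing a worksheet with a cutoff for each injection, separate fits for the two phases, and KD calculated as koff/kon.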